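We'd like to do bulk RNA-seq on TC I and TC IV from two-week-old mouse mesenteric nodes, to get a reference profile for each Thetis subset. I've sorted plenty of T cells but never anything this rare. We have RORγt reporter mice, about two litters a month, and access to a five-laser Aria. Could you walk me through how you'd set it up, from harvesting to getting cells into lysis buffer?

I'd pool each litter as one replicate and sort directly into lysis buffer, collecting four replicates. Pilot first, expecting perhaps hundreds of cells per subset.

1. Digest trimmed nodes with collagenase D (1 mg/ml) and DNase I (0.1 mg/ml) for 30 minutes at 37°C, then keep cold.
2. Filter, Fc block and stain, including a reporter-negative control and an NCAM1 FMO.
3. Gate live, lineage-negative, CD45+ MHCII+ CXCR6-negative singlets. Take reporter+ NCAM1-negative CD11c+ CD11b+ TC IV. For TC I, take all MHCII-high NCAM1+ cells. They express little RORγt, so requiring the reporter can lose nearly half and could bias your profile. In the pilot, sort the reporter-negative TC I separately and check for Aire expression.
4. Using the 100 µm nozzle and purity mode, sort matched numbers into 350 µl RLT Plus with 1% β-mercaptoethanol.
5. Vortex, spin and freeze immediately, then extract together for low-input SMART-Seq.

Below roughly 500 cells, sort into the SMART-Seq kit's lysis buffer with RNase inhibitor instead, avoiding column losses.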